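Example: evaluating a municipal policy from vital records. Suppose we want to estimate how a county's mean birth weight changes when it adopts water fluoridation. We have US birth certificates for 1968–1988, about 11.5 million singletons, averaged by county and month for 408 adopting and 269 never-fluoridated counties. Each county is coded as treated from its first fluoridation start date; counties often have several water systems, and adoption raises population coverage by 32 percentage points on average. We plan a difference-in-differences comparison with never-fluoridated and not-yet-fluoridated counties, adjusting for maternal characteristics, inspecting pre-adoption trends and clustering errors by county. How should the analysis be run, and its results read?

The first thing to pin down is what "treated" means, since many mothers in adopting counties will not have received fluoridated water. With coverage rising by 32 percentage points, a 30 g effect among newly supplied mothers would move the county mean by only about 10 g. That matters for claims about individual exposure. However, you are asking what happens to a county's mean when it adopts, and partial coverage is part of that policy, so it does not bias your answer. With 11.5 million births across 677 counties, I would roughly expect an interval of several grams to 10 g either side, which is still informative.

The other concern is that adopters might already have been on different trends. Stable differences cancel, and drift of a gram or so a year would matter little over a short window, although it could accumulate over a decade. Your pre-adoption plots are the right check for drift large enough to change the conclusion.

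Run it as planned, using a staggered-adoption event study that compares each adoption cohort only with never- and not-yet-fluoridated counties. A single pooled fixed-effects coefficient would also use earlier adopters as controls. Weight by births if you want the average across affected births, adjust for maternal characteristics and cluster by county. Treat the first nine months as a transition, since those pregnancies were only partly exposed, and take the following year as the main window.

Read the result as the average effect of county adoption as actually implemented. A narrow interval around zero would be good evidence that adoption does not materially change mean birth weight. As a secondary figure, divide the estimate and interval by the coverage gain for that window, roughly tripling both. That approximates the effect per newly supplied mother, assuming adoption acts only through water coverage.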